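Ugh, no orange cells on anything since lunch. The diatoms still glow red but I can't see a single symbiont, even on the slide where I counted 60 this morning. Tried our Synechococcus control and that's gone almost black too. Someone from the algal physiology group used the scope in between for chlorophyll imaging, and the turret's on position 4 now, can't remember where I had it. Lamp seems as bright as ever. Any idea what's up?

Almost certainly the wrong filter cube is in place. A chlorophyll cube typically passes only red light, so diatoms still glow while the orange phycoerythrin emission, around 570 to 580 nm, is blocked. Your Synechococcus going dark too points to the optics, and your symbionts are probably fine.

Put the Synechococcus slide on, focus on a fresh area and work through these in order:

1. Try each turret position, making sure it clicks home. You want blue excitation around 450 to 490 nm with a longpass emitter near 515 nm, which shows yellow-orange symbionts inside red hosts. A green excitation cube such as TRITC or Cy3 usually makes the symbionts brighter and the hosts much fainter. Skip any UV cube to spare the slide.
2. If no position works, read the cube labels and ask the algal physiology group what they changed. They may have swapped your cube out or left a red emission filter in a slider or wheel. If you see orange through the eyepieces but not on screen, check the camera's filter and reload your acquisition settings.
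3. If the cube is right, check the excitation. On an LED source, the green channel may be switched off while the blue looks as bright as ever. On a lamp, look for an extra excitation filter in the light path.

Once the control is bright again, recount this morning's slide. Getting close to 60 confirms you can carry on. If only that slide stays faint, it has probably bleached, so use an unexposed replicate. Redo anything you scored since lunch, because those zeros aren't real.

If your cube has gone missing, any fluorescence microscope with a TRITC or Cy3 set will do, with brightfield to identify the hosts. Keep the slides cold and dark meanwhile, frozen if they are fixed filters. When you find the right position, tape its number to the scope and check the control at the start of each session.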